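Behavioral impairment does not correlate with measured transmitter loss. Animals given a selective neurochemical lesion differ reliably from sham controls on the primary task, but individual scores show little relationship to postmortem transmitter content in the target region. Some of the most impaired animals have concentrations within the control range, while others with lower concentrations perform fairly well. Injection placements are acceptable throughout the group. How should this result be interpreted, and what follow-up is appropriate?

The result supports an effect of the lesion procedure, but does not yet show that transmitter loss causes it. My best bet is that postmortem content is a poor index of transmission during testing. It mostly reflects stored transmitter, surviving terminals can maintain extracellular levels despite substantial loss, and sprouting can restore content before tissue is collected. A dissection that includes spared tissue can also conceal a severe lesion in the critical subregion.

The next possibility is that the correlation is simply too imprecise. With 12 lesioned animals, an observed correlation of zero has a 95% confidence interval of roughly minus 0.57 to plus 0.57, and baseline differences in ability will obscure a real relationship further. However, severe impairment with normal content also raises the possibility of nonspecific damage, loss of another transmitter, or spread to a neighboring region. Correct placement excludes none of these.

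Start with the existing data. Plot behavior against content within the lesion group, marking surgery batch, assay batch and survival time, and adjust for baseline performance if available. Compare odd and even sessions to see whether individual scores are reliable, and check latencies, omissions and weights for motor or motivational problems. Reassay any remaining extract, including metabolites and other transmitters. Keep the discordant animals in the analysis unless they fail a predefined criterion.

The most useful tissue follow-up is blinded mapping of a terminal marker across the target and its neighbors, alongside NeuN and a glial marker, in a new cohort if necessary. Focal denervation that tracks impairment suggests the dissection missed the relevant loss, while neuronal loss that tracks it calls for a lower toxin dose or volume. Collect some brains at the time testing would begin to check for later recovery.

If the mechanism is central to your claim, test whether local transmitter replacement or an agonist rescues performance, or whether an independent manipulation of the pathway reproduces the deficit. Meanwhile, report both the group effect and the correlation with confidence intervals.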